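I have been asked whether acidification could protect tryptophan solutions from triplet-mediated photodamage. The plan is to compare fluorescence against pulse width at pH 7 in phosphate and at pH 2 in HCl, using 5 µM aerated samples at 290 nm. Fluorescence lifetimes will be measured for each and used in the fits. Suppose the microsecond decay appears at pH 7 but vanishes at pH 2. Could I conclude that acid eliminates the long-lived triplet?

The standard objection is that acid shortens the singlet lifetime and so reduces triplet formation, but the measured lifetimes will account for that. What bothers me is inferring that a state is missing from a net signal, after moving the molecule into conditions where two forms coexist. Light can tip such a mixture towards its brighter member. If that happens at the rate at which a dark state fills, the trace can be level while both processes continue.

My acidic sample would contain dim cations and bright zwitterions, with no buffer to hurry their interconversion. Tryptophan in that setting gains fluorescence over about 0.5–10 µs, probably because excitation lowers its carboxyl pKa. The gain can outweigh the triplet decay at 1–3 µs. A vanished decay would therefore not show that the triplet had gone, and I could end up recommending acid for protection it does not give.

I need to remove the rise before interpreting anything. About 40 mM HEPES or Tris makes it negligible even at pH 2, evidently by speeding proton exchange. I will make both samples in HEPES, 0.477 g per 50 mL, setting the pH before the final volume. I will also run the acidic one through 0–40 mM at my highest irradiance. If the triplet is merely masked, a decay should emerge and then hold its shape as buffer increases. Only that settled curve will go into my comparison with pH 7.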